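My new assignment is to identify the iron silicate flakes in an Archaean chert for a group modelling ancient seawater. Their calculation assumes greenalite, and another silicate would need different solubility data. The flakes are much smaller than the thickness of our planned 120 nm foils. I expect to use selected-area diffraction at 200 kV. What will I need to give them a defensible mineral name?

Above all, I need spots that belong to the flake. With quartz in the path, an immediate pattern can mix in host reflections and double diffraction, and I might fit the wrong silicate.

I can hold the beam on the area until the quartz spots go. Reportedly this leaves greenalite diffracting in at least one chert. There is no standard dose, so I will find mine on a flake I can spare, once any quartz observations are saved. Its first low-dose pattern should show quartz, the 7.2 Å basal spacing and the roughly 23 Å superlattice.

Survival of that superlattice has not been demonstrated, so I will follow both repeats through timed patterns with tilt and flux held steady. If they fade despite a small retilt, spacings move or appear, or quartz will not clear, I will switch to low-dose nanobeam work on flakes reaching both surfaces.

I also need X-ray spectra, from grains spanning a foil near 70 nm so that quartz doesn't inflate the silicon. I will request that thinner foil now, and report greenalite where both repeats and the composition agree.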